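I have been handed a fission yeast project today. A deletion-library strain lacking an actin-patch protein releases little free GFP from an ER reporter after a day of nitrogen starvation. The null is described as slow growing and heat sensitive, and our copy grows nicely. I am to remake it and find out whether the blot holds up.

That good growth bothers me. Passaging may have selected a suppressor, so I should expect a sick remake whose death during starvation would make the blot meaningless. This is only an inference, so I will compare library, parent and fresh strains at high temperature and count dead cells early and late. Meanwhile, I will build an auxin degron, confirm depletion just before starvation, and image an early step, such as receptor recruitment, within a few hours. Depleted cells might also die overnight, so I need both changes, with timing established for this species.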